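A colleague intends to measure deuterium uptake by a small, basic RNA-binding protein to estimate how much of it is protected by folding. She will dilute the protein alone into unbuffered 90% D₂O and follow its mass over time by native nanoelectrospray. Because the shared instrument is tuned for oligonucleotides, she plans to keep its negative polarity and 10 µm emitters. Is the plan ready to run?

She should switch to positive mode. With wide emitters and no buffer, 90% D₂O erases a small basic protein's negative-ion signal, leaving her no mass to follow.

If negative polarity is unavoidable, she should use emitters of about 1 µm, which give resolved peaks from isolated protein in nearly 90% D₂O. She should also run an otherwise identical H₂O aliquot to reveal losses beyond isotope broadening, and exclude the remaining sodium adducts when calculating uptake. Otherwise, she should record the entire time course, including the undeuterated reference, with positive ions.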